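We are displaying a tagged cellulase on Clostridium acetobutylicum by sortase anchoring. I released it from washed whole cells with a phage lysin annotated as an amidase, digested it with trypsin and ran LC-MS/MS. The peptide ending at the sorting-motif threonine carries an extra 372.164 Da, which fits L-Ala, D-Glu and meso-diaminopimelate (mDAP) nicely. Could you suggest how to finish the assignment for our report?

Establish which end holds the alanine. The lysin's annotation may be wrong, and whole cells bring their own hydrolases. A tetrapeptide stripped of L-Ala weighs exactly what your tripeptide does.

Glu loss (129.043 Da) with Ala retained, leaving y ions shifted by 243.122 Da, puts Glu first. Losing 89.048 Da puts Ala last. Your tripeptide should instead lose 71.037 and 200.080 Da. Require several ions that the cellulase's residues cannot explain, and search for alanine-free stems (+301.127 Da).

Trimming occurs in CD27L digests of intact C. difficile, but your spectra must decide for this organism.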